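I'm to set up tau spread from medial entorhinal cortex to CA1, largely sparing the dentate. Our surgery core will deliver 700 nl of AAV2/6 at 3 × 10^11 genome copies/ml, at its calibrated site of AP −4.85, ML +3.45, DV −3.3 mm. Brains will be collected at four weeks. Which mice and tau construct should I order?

Wfs1-Cre is the customary choice, though I'd be relying on one gene to pick one pathway. That goes wrong when a marker is taken into territory where other cells express it too. With this driver, going down to DV −3.7 brings dentate spread and weaker CA1 labelling, possibly through stellate cells. Genotype alone wouldn't give me my model.

But that trouble requires a more ventral placement. The core's site is −3.3, exactly where the driver gives CA1-selective spread, and the serotype, dose and interval all match. I'll order Wfs1-Cre mice and Flex-P301L tau and book the standard surgery, expecting tau in CA1 and subiculum with little in the dentate.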